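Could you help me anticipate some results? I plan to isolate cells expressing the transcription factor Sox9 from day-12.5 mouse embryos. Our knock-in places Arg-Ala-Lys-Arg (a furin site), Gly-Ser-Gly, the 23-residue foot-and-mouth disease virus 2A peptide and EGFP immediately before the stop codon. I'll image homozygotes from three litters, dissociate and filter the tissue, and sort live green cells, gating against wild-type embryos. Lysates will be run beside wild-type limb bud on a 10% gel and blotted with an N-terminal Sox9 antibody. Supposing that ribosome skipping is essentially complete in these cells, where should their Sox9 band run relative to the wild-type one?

The 2A peptide acts on the ribosome, which skips the bond between its last glycine and proline. The proline starts EGFP, while the other 22 residues stay on the upstream protein. Removing them depends on furin, whose catalytic domain faces the lumen of the Golgi and endosomes, or the outside of the cell.

Will furin ever meet this site? Sox9 has no signal peptide, is made on cytosolic ribosomes and goes to the nucleus, so it should remain essentially uncut. It will keep the four furin-site residues, the three linker residues and 22 from 2A, making 29 extra residues, or roughly 3 kDa.

Expect the knock-in band to run slightly above wild-type Sox9. If your wild-type band appears at about 65 kDa, look for it near 68 kDa. Homozygotes should have no wild-type-sized band, and complete skipping means essentially no Sox9-EGFP fusion at roughly 95 kDa. Run the 10% gel well down with the samples in adjacent lanes to resolve the shift, and use an anti-2A antibody if you want to confirm the tail.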